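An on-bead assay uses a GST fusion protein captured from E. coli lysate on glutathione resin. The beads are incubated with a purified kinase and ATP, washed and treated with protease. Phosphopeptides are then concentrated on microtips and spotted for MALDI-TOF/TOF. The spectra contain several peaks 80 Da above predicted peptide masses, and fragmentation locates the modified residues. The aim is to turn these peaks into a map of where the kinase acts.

Most people would first assign every localised phosphate to the kinase. But each peak's signal is a sum, S = K + B, where K comes from the added enzyme and B from anything else, such as host phosphorylation or kinases retained on the resin. Both have identical masses and fragments, so only a reaction with K = 0 separates them.

That reaction is the same beads with ATP but no kinase, digested, enriched and spotted identically.

Weak background peaks cross the detection threshold only sometimes. With detection probability p, the chance of missing one in n independent preparations is (1 − p)^n, about 30% for p = 1/3 and n = 3. Therefore prepare at least three reactions per condition, and measure peak areas even where nothing was identified.

Normalise to β-casein added before digestion, then estimate K = mean(S with kinase) − mean(S without). Assign a site only when K is reproducibly positive beyond replicate scatter.

B can explain perhaps half the sites, but evidence across laboratories is inconsistent, so let your own kinase-free beads establish its size.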